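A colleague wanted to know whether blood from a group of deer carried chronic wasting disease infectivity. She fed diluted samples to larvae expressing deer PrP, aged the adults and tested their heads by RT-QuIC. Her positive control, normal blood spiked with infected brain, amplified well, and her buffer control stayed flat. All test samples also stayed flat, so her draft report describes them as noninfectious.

The report's conclusion does not follow. Flies fed blood from infected animals are expected to give flat curves too, even while they lose mobility and die early. Her spiked control hid this gap because it contained brain, which does produce seeding.

She should mark these samples unresolved and repeat the feeding with blood from a confirmed infected deer, identically handled uninfected blood and buffer. Everything should go to both PrP flies and non-PrP flies sharing the driver.

The essential change is to follow climbing with age. For three vials of 15 age-matched, mated females per treatment, she should count flies in fixed zones at a set time after tapping, compute (total + top − bottom)/(2 × total), and fit a slope per vial. A significantly steeper fall than with uninfected blood, confined to PrP flies, is presumptively positive whatever the heads show. Earlier deaths add support.

Even then, unaffected flies justify only “not detected.” Diagnostic accuracy is unestablished, so her rule needs checking on blinded known samples, and positives need confirmation in donor material.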